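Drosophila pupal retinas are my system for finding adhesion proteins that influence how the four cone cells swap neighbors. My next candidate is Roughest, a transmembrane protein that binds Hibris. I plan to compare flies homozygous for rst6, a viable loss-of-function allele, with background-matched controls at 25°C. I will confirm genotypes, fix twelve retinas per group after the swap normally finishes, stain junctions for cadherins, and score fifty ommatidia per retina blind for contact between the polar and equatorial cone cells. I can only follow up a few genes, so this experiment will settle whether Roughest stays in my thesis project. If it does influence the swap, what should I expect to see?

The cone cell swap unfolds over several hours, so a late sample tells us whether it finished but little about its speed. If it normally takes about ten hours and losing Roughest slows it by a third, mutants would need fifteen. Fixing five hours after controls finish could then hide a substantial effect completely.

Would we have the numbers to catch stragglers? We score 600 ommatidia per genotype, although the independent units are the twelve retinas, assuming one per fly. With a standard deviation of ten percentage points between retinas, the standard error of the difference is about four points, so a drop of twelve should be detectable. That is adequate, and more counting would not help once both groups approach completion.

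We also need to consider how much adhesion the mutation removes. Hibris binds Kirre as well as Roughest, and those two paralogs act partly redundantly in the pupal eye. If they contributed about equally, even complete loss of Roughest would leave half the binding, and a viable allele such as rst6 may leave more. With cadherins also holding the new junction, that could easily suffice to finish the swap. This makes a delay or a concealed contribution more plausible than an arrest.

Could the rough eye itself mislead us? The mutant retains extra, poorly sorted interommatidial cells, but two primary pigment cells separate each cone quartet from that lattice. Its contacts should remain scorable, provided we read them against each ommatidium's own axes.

Those primary pigment cells are mutant too, however, as is every cone cell. Would we notice a role that depends on one cell being stickier than its neighbor? Junctions compete during an exchange, and halving the adhesion on both sides of a contest may leave the same winner. Halving it on one side could change the result. Our comparison never creates that imbalance, either within the quartet or at its boundary with the pigment cells. This does not show that Roughest acts through such differences, but neither better timing nor a stronger allele would test it.

We could thus see normal contacts even if Roughest influences the swap, and should not drop it on that result. The deciding experiment should use small, marked rst6 clones, staged carefully so that we fix just as wild-type quartets finish. We should compare failure rates with wild-type clusters in the same retina, keeping anterior or posterior, polar or equatorial, and primary pigment cell losses separate. Normal swaps across well-sampled classes would be much firmer grounds for moving on.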